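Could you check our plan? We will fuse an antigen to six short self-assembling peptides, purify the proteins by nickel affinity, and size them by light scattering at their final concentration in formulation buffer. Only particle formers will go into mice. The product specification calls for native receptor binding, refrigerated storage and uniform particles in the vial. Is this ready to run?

You are discarding candidates on a physical reading before testing their function, which loses good material whenever something can fail the reading and still meet the need. Root DNA with dreadful absorbance ratios, for instance, can amplify well in PCR.

The corresponding loss in your field is a peptide fusion that looks monomeric yet raises much more antibody than unfused antigen. If a strong response were your only aim, a size requirement could cost you that construct.

But your specification requires particles in the vial, and you are measuring under the vial's conditions. A predominantly monomeric preparation would be unacceptable however well it immunised, so there is no hidden class of acceptable monomers to lose. Go ahead, drop those constructs, and compare the uniform, receptor-binding particles with unfused antigen at matched dose and adjuvant.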